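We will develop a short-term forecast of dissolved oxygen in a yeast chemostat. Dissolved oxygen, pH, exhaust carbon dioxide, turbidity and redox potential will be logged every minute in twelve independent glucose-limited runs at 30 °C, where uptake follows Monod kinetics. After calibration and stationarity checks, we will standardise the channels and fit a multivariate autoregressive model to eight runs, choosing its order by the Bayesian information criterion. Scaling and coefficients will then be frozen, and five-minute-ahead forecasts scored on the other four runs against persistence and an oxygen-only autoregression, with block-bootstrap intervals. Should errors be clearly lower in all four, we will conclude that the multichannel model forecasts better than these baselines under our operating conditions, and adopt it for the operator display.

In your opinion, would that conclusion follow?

Whether five minutes is a sensible horizon depends on how quickly the vessel forgets a disturbance. With an oxygen transfer coefficient of roughly 100 to 300 per hour, dissolved oxygen relaxes in about 10 to 40 seconds. The small residual glucose pool turns over in around a minute, while biomass changes over hours. Minute logging will miss some fast fluctuations, but these largely vanish within five minutes. What remains predictable is slower variation in oxygen demand, which the other channels could plausibly track.

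Sensor delays come next. An oxygen probe may lag by tens of seconds, and exhaust carbon dioxide by several minutes. That could scramble the apparent order of events, which would matter if we were inferring what drives what. We are only claiming better forecasts, and a channel that arrives too late to help will simply fail to improve the score.

Monod uptake saturates, so we might also distrust a linear model. Near a glucose-limited steady state, however, small excursions are approximately linear. If curvature or metabolic oscillations spoil that approximation, the cost appears in the test errors. The conclusion is also restricted to our operating conditions, so it promises nothing about large glucose pulses.

Could we run short of information? Five channels at, say, ten lags require about 50 coefficients per equation. Even one day per run gives roughly 11,500 training time points, leaving reasonable room despite autocorrelation. The information criterion restrains the order, and freezing both scaling and coefficients keeps the four test runs untouched. Persistence alone might be easy to beat, but the oxygen-only model checks whether the additional channels help, and block resampling allows for correlated errors.

None of these risks undermines the stated comparison. If errors are clearly lower in all four runs, I would be confident that the conclusion follows, with little risk of a spurious advantage under these conditions. We should go ahead as planned and adopt the model on that result.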